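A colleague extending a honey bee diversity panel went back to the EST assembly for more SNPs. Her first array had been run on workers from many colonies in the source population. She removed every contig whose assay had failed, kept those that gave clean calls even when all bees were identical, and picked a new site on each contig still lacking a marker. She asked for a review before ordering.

The preference should be reversed. Clean but invariant calls suggest that misleading reads or a rare haplotype produced the prediction, and the contig's other sites may share that support. Failed assays probably hit a local obstacle that another site escapes. She should restore the failed contigs, move the oligos off their old positions, rank those contigs alongside untested ones, and put invariant contigs last. Expect roughly half again as many markers per assay from failed contigs as from invariant ones. That estimate is tentative, so she should tally each group's yield separately.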